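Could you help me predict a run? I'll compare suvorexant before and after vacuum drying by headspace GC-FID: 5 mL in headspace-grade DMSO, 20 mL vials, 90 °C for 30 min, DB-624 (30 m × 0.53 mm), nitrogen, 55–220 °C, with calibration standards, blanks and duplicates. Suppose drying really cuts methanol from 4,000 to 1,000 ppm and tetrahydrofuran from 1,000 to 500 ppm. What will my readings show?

At fixed equilibration conditions, each solvent's headspace peak is proportional to its concentration in the vial, so the readings should follow the true contents unless something adds signal or changes partitioning.

DMSO can contribute traces of dimethyl sulfide and other volatiles. However, 30 minutes at 90 °C is mild for headspace-grade material. On DB-624, dimethyl sulfide normally elutes between methanol and tetrahydrofuran, while DMSO emerges much later. An interference would have to coelute and equal roughly 50 ppm in the drug to shift even the smallest reading by 10%. That is unlikely, and the diluent blanks would reveal it.

Dissolved suvorexant could also alter partitioning relative to the standards, but at usual loadings of a few percent the liquid remains essentially DMSO. Any small bias would apply similarly before and after drying.

The readings should therefore show methanol falling from about 4,000 to 1,000 ppm and tetrahydrofuran from about 1,000 to 500 ppm. For equal sample masses, their peak areas will fall to about one quarter and one half, respectively. Both solvents will move from above to below their ICH limits of 3,000 ppm for methanol and 720 ppm for tetrahydrofuran.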